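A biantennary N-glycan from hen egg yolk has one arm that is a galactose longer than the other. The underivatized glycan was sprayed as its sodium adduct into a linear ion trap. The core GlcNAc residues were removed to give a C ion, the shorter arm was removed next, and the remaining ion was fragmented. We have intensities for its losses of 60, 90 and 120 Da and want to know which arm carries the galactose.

Cross-ring cleavage occurs mainly at the reducing sugar, here the branching mannose, so these losses report how the surviving arm is attached. There are two possibilities.

If the 3-arm survives, the 90 Da loss should be at least five times each of the others.

If the 6-arm survives, the last cleavage must have removed the 3-arm. That history changes the usual 1→6 pattern of 60, 90 and 120 Da losses from about 5:3.5:1 to about 4:6:1.

Both possibilities therefore make the 90 Da loss tallest, and only its margin separates them. Divide its intensity by that of the 60 Da loss. About 1.25–1.75 puts the galactose on the 6-arm, while fivefold dominance over both other losses puts it on the 3-arm. Values in between suggest a mixture.

A check follows directly. Start again from the intact glycan and remove the core last, which should lower a 6-arm ratio to about 0.7. These empirical values rest on one instrument and one branched standard, so verify them with a known glycan. They cannot exclude a minor isomer.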